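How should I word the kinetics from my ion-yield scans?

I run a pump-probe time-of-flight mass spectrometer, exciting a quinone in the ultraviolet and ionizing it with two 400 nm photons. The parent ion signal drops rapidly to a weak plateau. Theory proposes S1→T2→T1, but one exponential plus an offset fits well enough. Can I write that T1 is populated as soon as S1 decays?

An ion-yield trace adds up each state's population weighted by how readily your probe ionizes it. Since ionization usually takes the excited electron and leaves the hole alone, that weight can be nearly zero when the corresponding cation lies too high. T2 could therefore hold population for picoseconds while contributing almost nothing. Counting ions has the same limitation as collecting photoelectrons.

Work out the leading configurations of all three states, and delete the excited electron from each to find its cation. Be especially wary if T2 has no low-lying singlet with the same configuration. At each neutral state's geometry, calculate the gap to its cation and subtract that from your two-photon total of 6.2 eV.

If little or nothing remains, hold off on that sentence. Try extreme-ultraviolet photoelectron spectroscopy, looking at high binding energies, or transient absorption in an alkane with the same pump. The calculation only suggests invisibility, and solution lifetimes may differ considerably from yours. If every channel is comfortably open, consider rapid decay or indistinguishable triplet signals.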